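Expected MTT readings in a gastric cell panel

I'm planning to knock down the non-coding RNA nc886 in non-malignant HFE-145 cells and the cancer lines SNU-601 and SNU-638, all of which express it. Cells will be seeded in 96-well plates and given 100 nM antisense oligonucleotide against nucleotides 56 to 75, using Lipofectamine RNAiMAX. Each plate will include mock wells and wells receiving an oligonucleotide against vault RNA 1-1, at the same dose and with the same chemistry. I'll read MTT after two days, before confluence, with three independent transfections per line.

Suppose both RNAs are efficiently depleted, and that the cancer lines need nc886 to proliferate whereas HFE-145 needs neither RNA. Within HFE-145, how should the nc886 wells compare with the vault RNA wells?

MTT was developed on cultured mammalian cells, and it relies on each living cell reducing roughly the same amount of dye across the wells being compared. Subconfluent HFE-145 cells fit that well. They may reduce MTT at a different rate from the cancer lines, but that drops out of a comparison within one line on one plate.

The main thing I would consider is toxicity from the transfection itself. An antisense oligonucleotide at 100 nM in a cationic lipid can slow growth regardless of its target, and a non-malignant line may be sensitive to that. However, your vault RNA wells receive the same dose, chemistry and lipid, so they should bear much the same burden. To separate the two conditions, one sequence would have to be appreciably more toxic than the other. That can happen, but nothing you describe points to it, and the mock wells will reveal any toxicity that the two oligonucleotides share.

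I also considered that nc886 restrains the kinase PKR, so removing it can inhibit translation and kill some cells. If that happened strongly enough to lower viable cell numbers in HFE-145, though, the line would need nc886, which your supposition excludes. It would be worth examining only if you saw an unexpected drop.

Within HFE-145, the nc886 wells should therefore read about the same as the vault RNA wells, giving a blank-subtracted ratio near 1. Both may sit somewhat below mock because of the oligonucleotide load. In SNU-601 and SNU-638, by contrast, the nc886 wells should fall below their own vault RNA controls.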